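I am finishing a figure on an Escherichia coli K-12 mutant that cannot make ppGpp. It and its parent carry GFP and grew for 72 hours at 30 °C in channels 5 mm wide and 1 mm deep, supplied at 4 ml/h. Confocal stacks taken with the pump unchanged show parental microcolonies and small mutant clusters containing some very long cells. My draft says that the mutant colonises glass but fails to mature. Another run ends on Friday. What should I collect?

Use Friday to test the word "colonises". Wall shear is roughly 6μQ/(wh²), with viscosity μ, flow Q, width w and depth h. Yours is near 1 mPa, which may leave unattached clusters undisturbed and greatly overstate mutant biomass. The long cells also suggest inhibited division.

Sacrifice a parental channel to find a flush setting, since none is established. Increase flow gradually until drifting stops and retained GFP biomass flattens out, stopping short of tearing microcolonies.

Save stacks at marked positions, then flush all remaining channels at that same ml/h for the same time with complete medium at 30 °C. Revisit the positions and calculate biomass after divided by biomass before. Drop back to 4 ml/h and stain with SYTO 9 and propidium iodide to assess membrane damage.

Verify that the parent held firm, that the mutant grows planktonically in this medium, and that complementation restores flush-resistant biofilm.

If viable clusters persist, write "reduced biofilm formation". If they leave, write "loosely associated cells". Your existing stacks show only residual aggregates whose attachment was untested.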